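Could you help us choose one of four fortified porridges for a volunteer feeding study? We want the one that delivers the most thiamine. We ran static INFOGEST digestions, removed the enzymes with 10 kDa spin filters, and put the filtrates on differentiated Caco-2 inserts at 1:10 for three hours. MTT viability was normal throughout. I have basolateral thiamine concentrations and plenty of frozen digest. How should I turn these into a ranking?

Your 10 kDa filtrates can make monolayers leaky at 1:10 while MTT looks normal, so the ranking could reward barrier damage. Repeat the transport step with 3 kDa filtrates first.

Digest water alongside fresh porridge samples. At 4°C, centrifuge each digest at 4,500 × g for 10 minutes, then spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes. Measure thiamine before and after this spin. Filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM. DMEM contains thiamine, so if that masks your signal, validate a simpler buffer.

Results are mixed between laboratories, so pilot every porridge for three hours. Measure transepithelial electrical resistance (TEER) immediately before and after exposure, including medium-only controls:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Require TEER and viability to reach 80% of control, and dilute further if either fails. Then rank the porridges by background-corrected thiamine transport at a dilution that all four pass.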